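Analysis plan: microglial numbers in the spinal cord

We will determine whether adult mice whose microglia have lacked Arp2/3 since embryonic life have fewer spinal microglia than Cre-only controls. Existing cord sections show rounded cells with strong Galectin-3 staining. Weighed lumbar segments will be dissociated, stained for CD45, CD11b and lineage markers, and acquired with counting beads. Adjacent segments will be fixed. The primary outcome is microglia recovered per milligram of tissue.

A cytometric count depends both on how many cells are recovered and on whether they still carry the gating markers. After developmental Arp2/3 loss, reactive microglia can remain CD45-low while a subset loses much of its CD11b. Counting only CD11b-bright events could therefore misreport marker loss as cell loss.

We will gate live CD45-positive singlets lacking CD3, CD19, Ly6C and Ly6G, without requiring P2RY12 or TMEM119. We will then examine the whole CD11b axis within the CD45-low band against a fluorescence-minus-one control. If two populations appear, both will count:

Cells per milligram = (low + high events) × (beads added/beads acquired)/tissue mass in milligrams.

For each animal, we will also report low/(low + high) and the CD45 and CD11b intensities of each population. No CD45 increase will be assumed.

The split is known from only one model and needs checking in our cords. In the fixed segments, we will score CD11b among IBA1-positive cells after validating IBA1 against PU.1 in both genotypes, substituting parenchymal PU.1-positive cells if validation fails.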